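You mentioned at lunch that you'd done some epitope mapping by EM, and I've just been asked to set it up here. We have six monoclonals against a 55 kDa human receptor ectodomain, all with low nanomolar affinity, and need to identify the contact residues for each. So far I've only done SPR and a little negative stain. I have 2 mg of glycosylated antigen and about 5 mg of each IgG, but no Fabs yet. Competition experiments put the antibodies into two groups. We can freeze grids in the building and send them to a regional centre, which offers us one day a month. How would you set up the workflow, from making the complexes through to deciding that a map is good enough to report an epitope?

I'd pair noncompeting Fabs, one from each group, giving three complexes of about 155 kDa that align better than singles.

- Digest 2 mg of each IgG with papain and remove Fc with protein A.
- Mix 200 µg antigen with 1.5-fold molar excess of each Fab, purify by SEC and check by negative stain.
- Freeze at 0.5 to 2 mg/mL, with and without detergent, since preferred orientation is common.
- Screen first, then collect about 5,000 movies per complex, tilting 30° if needed. Allow three or four sessions.
- Refine locally, masking out Fab constant domains. You'll need the antibody sequences for building.

Report contacts within 4 Å when interface side chains are clear, usually at 3.5 Å local resolution or better. Otherwise, report a footprint. Confirm key residues by mutagenesis and SPR.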